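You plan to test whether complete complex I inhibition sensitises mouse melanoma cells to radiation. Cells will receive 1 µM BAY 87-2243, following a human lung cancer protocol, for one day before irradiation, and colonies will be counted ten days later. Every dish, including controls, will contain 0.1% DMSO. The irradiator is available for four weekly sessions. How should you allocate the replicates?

Model answer: Solvent effects are the obvious worry, but DMSO is matched across dishes. The weightier issue is that every replicate depends on a value obtained in a different system. Such values project the old system's behaviour onto the new, and repetition cannot remove that bias. Stiffness estimated from cast hydrogels, for example, greatly overstates that of gels printed in a particle bath, probably because the prints contain pores.

Here the human protocol probably overstates the inhibition achieved in mouse cells. Four sessions could yield a precise finding of no sensitisation without complex I ever being fully blocked.

Schedule dose-finding first, because complex I doses transfer badly, and mouse melanoma can require about 20 µM of this drug. Titrate to at least that level, selecting the lowest dose at which FCCP-uncoupled respiration, minus the rotenone/antimycin A rate, approaches zero. Allow another 72 hours to establish specificity in complex I knockouts supplied with pyruvate and uridine, instead of judging it by concentration. Then run one independent replicate per session at that dose, each with its own vehicle and unirradiated controls.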